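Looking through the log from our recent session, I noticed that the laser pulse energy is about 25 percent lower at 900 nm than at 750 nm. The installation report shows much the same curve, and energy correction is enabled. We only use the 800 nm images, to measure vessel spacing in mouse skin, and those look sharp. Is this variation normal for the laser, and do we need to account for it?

Yes, that's normal, and you don't need to do anything extra. The tunable lasers used for photoacoustics typically deliver less energy at 900 nm than at 750 nm, and matching the installation curve shows that yours is behaving as it did when new.

Vessel spacing depends on where the vessels appear, whereas pulse energy mainly affects their brightness. At a single wavelength, the shape of the curve doesn't enter your measurement at all. It would matter for comparing wavelengths, as in oxygen saturation mapping, which is what the energy correction is for.

Leave the correction on and carry on as you are. Just glance at the 800 nm energy each session, since a large drop over time could hide faint vessels and make the spacing look wider.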